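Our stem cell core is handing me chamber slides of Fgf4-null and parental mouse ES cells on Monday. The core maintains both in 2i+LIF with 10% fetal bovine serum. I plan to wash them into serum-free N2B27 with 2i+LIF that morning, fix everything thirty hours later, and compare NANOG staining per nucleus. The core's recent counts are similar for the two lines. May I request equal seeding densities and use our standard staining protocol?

Equal densities and your standard protocol are appropriate. Severe slowing of Fgf4-null cells is a concern when they are carried long term in serum-free 2i+LIF. Yours come from stocks kept in serum and will be fixed after only thirty hours without it, so they never undergo that prolonged culture. You need no extra mutant cells or additional growth time on that account.

Ask for a density that will leave nuclei easy to distinguish on Tuesday. Wash all chambers in the same way on Monday and leave them serum-free until fixation. Thirty hours meets the usual minimum of one day for withdrawing serum before a measurement, and the two genotypes already share the same serum history.

Fix and stain the slides together, including a chamber without primary antibody. Acquire images with identical settings, segment nuclei on the DNA stain, and subtract background before comparing NANOG intensities. Repeat with independently plated cultures, and treat those cultures as your replicates when you test for a difference.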